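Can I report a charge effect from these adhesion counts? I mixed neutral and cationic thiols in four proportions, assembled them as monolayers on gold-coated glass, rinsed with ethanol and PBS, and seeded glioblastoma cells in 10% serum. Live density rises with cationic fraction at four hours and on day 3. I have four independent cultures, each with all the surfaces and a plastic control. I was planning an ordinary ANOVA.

Yes, go ahead. A trend like this needs extra scrutiny when cells sit on cast thiol–acrylate hydrogels that were only briefly rinsed. A gel can hold unbound polymer or solvent throughout its volume, which probably hinders attachment on neutral formulations while strong charge compensates. In that case, you would dialyze the finished gels for several days and compare them with rinsed ones.

Your surfaces are single molecular layers on gold. They have no bulk network to store and slowly release that material, and an ethanol rinse is the standard way to remove excess thiol. Days of dialysis would serve no purpose.

Average the fields for each surface within each culture, so that your sample size is four. At each time point, run the ANOVA with composition as the factor and culture as a block. Compare each cationic surface with the neutral one using Dunnett's test, and give confidence intervals. Treat the early count as attachment and the later one as also reflecting growth and survival. Report the effect for these cells in this medium.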